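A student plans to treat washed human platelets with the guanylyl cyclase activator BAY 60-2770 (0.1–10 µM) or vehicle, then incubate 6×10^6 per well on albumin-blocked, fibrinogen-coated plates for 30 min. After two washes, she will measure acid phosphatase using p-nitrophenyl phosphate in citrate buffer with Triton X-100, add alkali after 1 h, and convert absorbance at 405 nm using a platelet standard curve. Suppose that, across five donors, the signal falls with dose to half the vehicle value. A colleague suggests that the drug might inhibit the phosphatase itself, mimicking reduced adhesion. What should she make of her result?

Acid phosphatase activity reports how many platelets remain in the well, provided activity per platelet is unchanged. To mimic reduced adhesion, the drug would have to halve that activity during the colour reaction, after the treatment medium has been removed.

Two washes and addition of fresh lysis buffer should dilute free drug by roughly a hundredfold or more, taking even the highest dose to around 0.1 µM or below. Any drug retained in the tiny volume of adherent platelets is also greatly diluted on lysis. It would therefore need to be a very potent or effectively irreversible inhibitor of an enzyme unrelated to its target, and nothing here suggests that. By contrast, activating guanylyl cyclase raises cyclic GMP, which restrains αIIbβ3 activation and spreading, so fewer platelets should withstand washing.

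Phosphatase inhibition is too unlikely to change the interpretation. She should conclude that BAY 60-2770 reduces platelet adhesion to fibrinogen in a dose-dependent manner, to about half the vehicle level, using the standard curve to report adherent platelet numbers.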